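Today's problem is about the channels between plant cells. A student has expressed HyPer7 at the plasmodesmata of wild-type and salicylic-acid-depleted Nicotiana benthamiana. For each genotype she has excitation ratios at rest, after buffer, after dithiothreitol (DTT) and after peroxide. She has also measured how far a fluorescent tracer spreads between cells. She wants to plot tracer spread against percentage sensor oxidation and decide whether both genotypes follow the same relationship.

Her conclusion depends on where each genotype sits on the horizontal axis, and that depends on what she calls zero. It is tempting to give each genotype its own DTT reading. But DTT can oxidise HyPer7 in salicylic-acid-depleted tissue, probably because reductive stress provokes peroxide production. A falsely high zero slides that genotype's points to the left, so one relationship can look like two. Normal resting ratios will not warn her.

So she starts with direction. Using R = F488/F405, she compares 10 mM DTT with buffer three minutes after infiltration in each genotype. Wherever DTT fails to lower R, she rejects it, however steady the reading.

Next she co-expresses ascorbate peroxidase, or APX, targeted to plasmodesmata, and verifies in each background that it lowers R against a control lacking the enzyme. Her Rmin comes from whichever single treatment reproducibly lowers R most. She must not combine them, because DTT can raise the ratio in APX-expressing tissue too.

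For Rmax she reads 10 mM peroxide at about three minutes, before the response fades. She uses leaves without added APX, which would suppress it, and confirms saturation with a 0.1–10 mM series.

What if the depleted plants have no valid minimum? If the maxima are similar, she applies wild-type endpoints to both genotypes, matching sensor, leaf stage and imaging settings, and labels the axis wild-type-referenced. If the maxima differ, she plots ratios relative to wild-type mock.

With acceptable endpoints, she calculates 100 × (R − Rmin)/(Rmax − Rmin), an operational index that does not give peroxide concentration. Resting means should lie between the endpoints, and any horizontal separation should survive replotting with raw ratios.

Evidence for the reversal is limited to transient expression in this species at one dose, so her own buffer comparison decides the matter. Only then should she fit her curves.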